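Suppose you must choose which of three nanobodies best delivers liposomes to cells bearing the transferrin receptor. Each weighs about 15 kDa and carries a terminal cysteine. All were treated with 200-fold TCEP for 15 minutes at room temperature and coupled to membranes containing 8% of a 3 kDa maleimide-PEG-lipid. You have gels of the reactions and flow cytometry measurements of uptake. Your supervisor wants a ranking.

Your ranking is only fair if the three proteins are attached in the same way, so begin with the gels. Subtract 15 from each product's mass and divide by three. A band at 18 kDa implies one tether, while a band at 24 implies three.

Where would the others come from? TCEP under these conditions can apparently reach the disulfide inside the fold, and the crowded maleimides trap the released thiols. Because disulfide stability varies, identical handling can give different products. Your weakest candidate might simply be the one pinned down badly. That effect on binding is plausible but unproven, so test it.

Remake the conjugates with a 5-minute reduction, or 15 minutes on ice, and desalt immediately. Use 4% maleimide-PEG-lipid with 4% methoxy-PEG-lipid. Treat these as starting values, and compare them with the original recipe for every clone, running quenched samples before dialysis. Look for little free protein and a dominant 18 kDa band. Then repeat uptake at matched loading, with receptor-negative cells and free nanobody competition, and make your ranking.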